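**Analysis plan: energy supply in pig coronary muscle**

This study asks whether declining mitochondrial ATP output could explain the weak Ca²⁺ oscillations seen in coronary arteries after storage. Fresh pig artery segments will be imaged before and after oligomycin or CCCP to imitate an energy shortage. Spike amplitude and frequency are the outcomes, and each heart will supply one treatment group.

**Primary comparison.** Each inhibitor (1 µM) and vehicle will be tested with and without 10 µM MitoTEMPO, an antioxidant targeted to mitochondria. Inhibition by both drugs cannot establish an energy shortage, because oligomycin can also silence spikes by generating reactive oxygen species (ROS). Published findings are inconsistent, so we will determine the size of this contribution in coronary tissue.

**Calculation.** F/F₀ traces will be divided by an asymmetric least squares baseline. Inhibition, defined as 1 − after/before, will be averaged within each pig. Welch's test will compare each drug alone against that drug plus antioxidant.

**Supporting measurements.** Parallel segments will be assayed for total ROS and superoxide, with pyocyanin as the positive control and N-acetylcysteine as the negative. TMRE will report mitochondrial depolarization.

**Decision rules.** Protection restricted to oligomycin will indicate an oxidative component distinct from CCCP's action. Protection against both will suggest shared ROS involvement. Residual inhibition will be linked to energy supply only if the antioxidant prevented the ROS increase and measured ATP declined.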